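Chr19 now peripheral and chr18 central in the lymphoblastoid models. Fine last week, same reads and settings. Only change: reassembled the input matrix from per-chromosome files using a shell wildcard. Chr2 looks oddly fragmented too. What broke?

The wildcard almost certainly scrambled your chromosome order. The shell sorts names as text, typically giving chr1, chr10, chr11 and so on, while your bin annotation presumably expects chr1, chr2, chr3. The total size is unchanged, so nothing complains. In that order, "chr2" gets chr10 and most of chr11, hence the fragmentation, and chr18 and chr19 also get other chromosomes' contacts.

1. Run echo with the same wildcard and compare the order with your chromosome sizes file. Look for extras too, such as chrM, chrY or backups.

2. Rebuild by looping over the names in that sizes file. This is safer than sort -V, which can still misplace X, Y and M.

3. Compare the result with last week's matrix, which it should match. If that's gone, plot the new one with the expected chromosome boundaries overlaid and check that each cis block fits.

4. If the order was right after all, check the trans blocks. Per-chromosome files often hold only cis contacts, and losing trans would also disrupt radial positions. In that case, regenerate the matrix from the original pairs.

5. Redo the balancing and contact probabilities, then run a small population in a clean directory. Chr19 should be central again and chr18 peripheral.

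Discard the affected models, since relabelling can't fix chains joined in the wrong places.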